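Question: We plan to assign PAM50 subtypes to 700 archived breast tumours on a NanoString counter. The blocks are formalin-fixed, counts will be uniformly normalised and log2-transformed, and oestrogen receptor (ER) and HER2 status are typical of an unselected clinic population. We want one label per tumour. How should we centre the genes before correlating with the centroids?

Best answer: You are choosing one baseline that every result will depend on. Checks that keep it fixed omit its uncertainty. Similarly, two MRI estimates of nerve fibre radius can each repeat well while disagreeing with each other. If you took the customary medians from one random subset, technical replicates could flatter labels that another subset would change.

On RNA-seq, even large ER-matched subsets disagree on roughly 5% of calls, since many tumours sit almost midway between centroids. A second centring cuts that to roughly 1%. I'd suspect similar behaviour on your counter, but measure it.

Classify provisionally with medians from at least 100 tumours, 60% ER-positive. Using all 700, calculate gene means per subtype and take their unweighted average. Subtract that from the original log2 values and classify again. Do this from ten random starts and report pairwise agreement.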